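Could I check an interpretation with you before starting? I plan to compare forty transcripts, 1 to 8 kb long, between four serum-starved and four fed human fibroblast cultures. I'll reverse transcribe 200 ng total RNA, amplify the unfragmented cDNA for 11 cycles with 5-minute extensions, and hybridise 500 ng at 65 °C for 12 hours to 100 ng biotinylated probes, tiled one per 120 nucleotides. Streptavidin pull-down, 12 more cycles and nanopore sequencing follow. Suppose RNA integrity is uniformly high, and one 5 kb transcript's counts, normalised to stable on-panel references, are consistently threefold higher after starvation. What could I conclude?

I'll picture one copy of this 5 kb transcript. It sits in a starved or fed fibroblast until harvest, when a brief wash and prompt lysis leave little time for its abundance to change. A long wait or exposure to serum while stopping trypsin could provoke a response, so I would lyse directly in the dish. With ordinary quick handling, a consistent threefold artefact is unlikely. After lysis the cell can no longer respond, and uniformly high integrity argues against the molecule breaking more often in one group.

It is then copied into cDNA and amplified. At 5 kb it is more likely than a short neighbour to be incompletely copied, although five-minute extensions are reasonable for a long-range polymerase. It faces the same handicap whichever culture it came from.

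During the twelve-hour hybridisation it meets about forty probes along its length, whereas a 1 kb molecule meets about eight. That could improve its chance of capture and make it look more abundant than shorter transcripts. But I am comparing it with itself, with the same probes in both conditions, so that advantage cancels, as do consistent length biases in the second PCR and sequencing. To create this result, its recovery relative to the references would have to differ threefold between conditions. Probe depletion is an unlikely cause, since 100 ng provides roughly a billion copies of each probe, and saturation would tend to shrink an increase anyway.

I would conclude that starvation raises this transcript's steady-state abundance about threefold relative to the stable references. That would not tell me whether transcription rose or decay slowed, and I would not use the counts to rank absolute abundance across different transcripts. RT-qPCR on the original RNA would be a straightforward confirmation.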